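Dear student,

A spinal cord histologist naturally assumes that a cell stained by the antibody CC1 is an oligodendrocyte, a maker of myelin. Yet a day after injury, some neurons appear to stain too. The evidence is slim and the reason unknown, but their proteins could easily be ascribed to the wrong cell.

A microbiologist likewise trusts a PCR band pattern to mean Listeria serotype 1/2b, although strains of other serotypes produce it after gaining or losing marker genes. In both fields, a trusted signature has unsuspected owners, and exposing them takes an independent identifier.

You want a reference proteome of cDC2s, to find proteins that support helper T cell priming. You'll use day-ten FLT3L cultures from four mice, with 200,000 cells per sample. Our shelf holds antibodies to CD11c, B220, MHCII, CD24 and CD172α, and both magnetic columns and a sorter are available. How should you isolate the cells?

Those five antibodies supply a signature too, and in these cultures it is shared. Your counterparts of the neurons and mistyped strains are dendritic-lineage precursors, sometimes half the MHCII-high cDC2 gate. They excel at capturing antigen but prime badly, so you would be drawing candidate priming proteins partly from cells ill suited to the job. Nor will just any second identifier do, since they also express the dendritic marker Zbtb46.

Order CD115, CX3CR1 and CD83 antibodies and use the sorter. Keeping everything cold, gate live CD11c+ B220− MHCII-high CD24-low CD172α+ singlets, then plot CD115 against CX3CR1 with fluorescence-minus-one controls. Collect the double-positive precursors as a comparator. Build your reference from the double negatives, keeping CD83+ mature and CD83− immature cDC2s in separate tubes.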